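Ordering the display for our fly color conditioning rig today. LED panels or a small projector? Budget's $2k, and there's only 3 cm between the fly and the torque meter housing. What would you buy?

I'd buy a small DLP projector with LED illumination and use rear projection. With only 3 cm of clearance, a thin screen is easier to fit than a ring of circuit boards, and you get blue and green at every pixel. The usual fly arena panels are single color.

Allow roughly $1,300 for the projector, $300 for screen film, a front surface mirror and mounts, and the rest for filters and a photodiode. Look for at least 120 Hz input, separate control of the LED currents, lag below about 20 ms, and focus at 15 to 30 cm. An evaluation module is a better bet than a pocket movie projector, whose slow color cycling can be visible to flies. Confirm that the quoted frame rate applies in color.

Before paying, make a cardboard mockup with a curved screen about 4 to 5 cm from the fly. Aim for at least 180 degrees of azimuth, 40 degrees above the horizon and 30 below, which may take two side mirrors. You want that height because colored bars on black can give little memory at or below eye level. Start with them centered about 20 degrees above a level head, and pilot a few heights, since the optimum may vary between rigs. Check that the housing blocks neither the projection nor the fly's view, and leave room for the heat beam and your fingers. If the housing is overhead and 3 cm in radius, it hides everything above 45 degrees.

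LED panels are better if you need a nearly complete panorama or very precise timing, and the ring can clear the housing. They need both colors and refresh rates around 1 kHz or higher. If you only need the whole field to change color with heading, blue and green LEDs behind a diffusing cylinder will do it for about $200, and whole field color is a well established conditioning cue.

When the display arrives, measure both colors at the fly's position and balance them until naive flies show little preference. Vary their intensities in a control experiment, since flies can otherwise solve the task by brightness.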